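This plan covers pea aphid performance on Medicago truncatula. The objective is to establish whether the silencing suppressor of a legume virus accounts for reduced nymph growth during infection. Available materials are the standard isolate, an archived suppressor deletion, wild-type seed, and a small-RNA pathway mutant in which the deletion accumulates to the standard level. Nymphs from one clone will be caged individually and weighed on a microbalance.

Most analysts would begin by testing for a weight difference between the viruses in the mutant, where titers match. We will not rest the attribution on that test. The mutation may shift the cause of poor growth between deterrence and toxicity, so similar weights cannot show that the suppressor is inactive or that the mutant is a faithful substitute.

The design will cross both genotypes with mock, standard and deletion inocula, with titers verified. Each combination will supply three measurements:

1. At least 24 nymphs, one day old, will be weighed on days zero and five. Relative growth rate is the difference in natural log weight divided by elapsed days.
2. These nymphs, mocks included, will spend a second interval on uninfected wild type. Recovery means regaining the growth rate of transferred mocks from the same source genotype.
3. About 15 additional adults will each provide a 12-hour electrical penetration graph. Phloem ingestion time will be compared with matched mocks in total and by half, to detect delayed effects.

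Growth-reducing treatments will be labeled deterrent when ingestion falls and growth recovers, toxic when ingestion holds or rises and growth does not recover, and otherwise ambiguous. Any candidate deterrent will be assayed, and loss of resistance tested in plants deficient in its synthesis.

The primary outcome is agreement with the mechanism of the standard isolate in wild type. Agreement by the deletion at restored titer will mean that the suppressor is not needed as a trigger, while allowing a role in accumulation. A different mechanism confined to the standard isolate in the mutant will count as latent activity.

Attribution will be checked in plants expressing single and paired viral proteins, including overlapping products truncated by the deletion, because proteins can counteract each other. These criteria derive from limited Arabidopsis work, so no mechanism is presumed for Medicago, and toxicity will remain an inference.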